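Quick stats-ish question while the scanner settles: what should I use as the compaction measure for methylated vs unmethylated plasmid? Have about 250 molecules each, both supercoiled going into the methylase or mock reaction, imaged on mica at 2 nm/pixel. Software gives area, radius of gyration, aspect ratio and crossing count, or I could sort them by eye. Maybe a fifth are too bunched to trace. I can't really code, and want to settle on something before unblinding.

Use radius of gyration, calculated from the thresholded molecule mask. It needs no tracing, so you keep the bunched fifth, whose exclusion could hide real compaction.

1. Before unblinding, fix one height threshold and a rule for excluding aggregates, such as roughly double the usual volume.
2. Compare medians with a Mann-Whitney test in jamovi or Prism. That only compares these two samples, so confirm any effect across three independent reactions.
3. Report the untraceable fraction as a secondary measure.

Also run both DNAs, after their reactions, on a gel without ethidium. Methylase preps can nick or relax plasmid, which would change compaction regardless of methylation. If the supercoiled fractions differ, repeat in magnesium-free buffer if your enzyme allows, or nick both and compare those.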